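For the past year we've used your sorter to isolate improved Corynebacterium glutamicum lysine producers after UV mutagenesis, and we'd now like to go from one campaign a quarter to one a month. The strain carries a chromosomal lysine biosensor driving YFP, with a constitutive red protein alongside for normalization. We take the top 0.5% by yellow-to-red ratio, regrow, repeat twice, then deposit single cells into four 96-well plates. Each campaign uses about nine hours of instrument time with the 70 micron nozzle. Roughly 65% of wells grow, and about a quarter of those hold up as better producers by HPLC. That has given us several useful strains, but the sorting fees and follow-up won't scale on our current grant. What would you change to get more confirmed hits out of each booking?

I would sort several independently mutagenized pools per booking and put a cheap lysine assay ahead of the HPLC. You already get about 60 confirmed wells per campaign, but after three enrichments many are probably siblings, so the number to increase is distinct improved strains. Sequencing a dozen hits from one old campaign would show how much repetition you are paying for.

Start with four pools, kept separate, and try two enrichments. Take the top 1% in yield mode, then the top 0.5% in purity mode, and deposit one plate per pool after regrowth. Run one pool through your old scheme as well, and keep the third enrichment only if it gives more distinct hits per hour. Freezing enriched pools lets you batch campaigns and share setup charges.

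Gate on singlets within a narrow scatter window, and require normal red as well as high yellow, because a ratio alone rewards cells that have lost red signal. Sort young cultures from defined medium at a consistent time, using the parent and a known improved producer to place the gate. Sensor mutants that are bright regardless of lysine will still pass, so use index sorting, if available, to see whether the very brightest cells confirm less often, and exclude them if so.

For follow-up, grow clones in CGXII in deep-well plates with several parent controls, and test supernatants with a lysine oxidase colorimetric assay, first checked against samples with known HPLC values. Retest the best 30 or so in duplicate and send only the top three per pool to HPLC. This removes sensor artifacts and will probably be your largest saving.

Your 65% recovery is reasonable after UV, and the 70 micron nozzle is fine. Depositing into BHI with sorbitol may improve it, but plating the last bulk sort on agar and picking colonies could eliminate the deposition booking altogether, which is the better option once you no longer need index data.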